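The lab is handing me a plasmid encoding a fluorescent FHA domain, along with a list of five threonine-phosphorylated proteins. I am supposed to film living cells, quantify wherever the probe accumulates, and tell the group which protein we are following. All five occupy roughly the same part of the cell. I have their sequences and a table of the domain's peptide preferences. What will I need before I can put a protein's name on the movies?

Above all, I need five mutants. Matching sequences to the table would be quicker, but it ignores how abundant and accessible each site is. In pneumococcus, the OdhI FHA signal hangs on just one substrate, with help from residues outside its motif. Exchanging motifs there dims the original signal and produces no detectable recruitment to the new protein. For my cells, the table only suggests where to start, and I should not count on a transplanted motif either.

I will change every phosphoacceptor threonine to alanine in one candidate at a time. For each mutant, I need an anti-phosphothreonine blot showing that the other four are still phosphorylated. Then I will film the sensor in the mutants and wild type under matching conditions.

If one site dominates, I expect its mutant to lose most or all localized fluorescence and the rest to look nearly normal. Because a partner could do the actual binding, my caption will say "dependent on phosphorylation of." I will order the five constructs now and complete that caption with the protein whose mutation removes the signal.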